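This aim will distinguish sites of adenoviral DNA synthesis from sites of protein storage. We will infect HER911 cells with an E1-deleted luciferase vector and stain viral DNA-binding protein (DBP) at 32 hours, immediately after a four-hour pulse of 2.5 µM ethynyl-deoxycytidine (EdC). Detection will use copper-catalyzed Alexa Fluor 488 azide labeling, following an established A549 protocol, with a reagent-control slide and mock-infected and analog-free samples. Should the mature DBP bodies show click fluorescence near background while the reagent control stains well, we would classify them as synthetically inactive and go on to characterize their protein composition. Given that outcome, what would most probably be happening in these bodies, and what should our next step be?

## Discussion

The natural reading is that DBP bodies without click signal have stopped making DNA. An E1 deletion might seem to support that, but HER911 cells supply E1, so your vector should replicate. DBP binds the single-stranded DNA displaced during replication, and although late compartments reorganize, I would expect four hours of labeling at this stage to leave some signal in or around them.

Suppose, then, that they are active but dark. Poor access to dense bodies seems an unlikely cause, since the azide dye is small, and the reagent slide argues against failed chemistry. But that slide says nothing about whether HER911 cells turn EdC into a usable nucleotide, and the analog-free sample only defines background.

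That metabolic step is the weak point. In human cells, EdC largely enters DNA as EdU after deamination, so labeling depends on enzymes such as cytidine deaminase, whose activity varies widely between lines. A protocol that works in A549 lung carcinoma cells could therefore fail in a retinal line, especially at only 2.5 µM. I don't know the deaminase activity of HER911, but the two explanations make different predictions. Inactive bodies should coexist with bright S-phase nuclei in the mock sample and with labeled younger compartments, whereas poor EdC metabolism would leave those dim too. Your stated outcome includes no such evidence of incorporation.

So I think it more likely than not that these bodies are still synthesizing viral DNA and that the cells incorporate EdC too poorly to show it. I am much surer that the result would not justify calling them inactive. Before characterizing their proteins, check the mock HER911 slides for S-phase labeling, then repeat the pulse with EdU alongside EdC. Pursue the storage interpretation only if mature bodies stay dark while other viral replication sites label clearly.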